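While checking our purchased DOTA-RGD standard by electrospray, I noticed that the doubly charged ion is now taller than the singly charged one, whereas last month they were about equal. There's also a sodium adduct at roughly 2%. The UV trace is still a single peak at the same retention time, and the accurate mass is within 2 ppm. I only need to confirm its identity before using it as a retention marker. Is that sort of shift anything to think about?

No, that shift is nothing to worry about. An accurate mass within 2 ppm and a single UV peak at the same retention time confirm the identity of a purchased standard well enough for your purpose.

The balance between singly and doubly charged ions mostly reflects the conditions on the day, and it commonly moves with:

- The acid content of the mobile phase, including residual TFA, which tends to suppress higher charge states.
- The sample concentration, since more dilute solutions often favour the doubly charged ion.
- The source voltages, tuning and cleanliness, which affect how well each ion is transmitted.

A 2% sodium adduct is also normal, and comes from traces of sodium in glassware and solvents.

Go ahead and use it as your retention marker. If you compare extracted ion chromatograms between days, sum the two charge states so that this shift matters less. When you use it alongside a labelled product, remember that the metal complex can elute slightly differently from the free DOTA peptide.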